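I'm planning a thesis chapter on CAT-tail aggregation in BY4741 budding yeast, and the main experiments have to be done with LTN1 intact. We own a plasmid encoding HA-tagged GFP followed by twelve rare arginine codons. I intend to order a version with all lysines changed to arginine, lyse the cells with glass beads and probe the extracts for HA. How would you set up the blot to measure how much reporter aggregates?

The detail that matters is GFP paired with a rare-arginine stall. Without lysines, that reporter gains CAT tails in wild-type cells, but shows no aggregates on blots of plain extracts. You could run a flawless blot and have nothing to measure.

1. Order a different design. Use a Protein A ZZ domain with three N-terminal HA copies, then a self-cleaving hammerhead ribozyme and in-frame GFP, with no stop in between. Change every lysine to arginine with yeast-preferred codons, and check the junctions too. This gives conspicuous smears at the tail and aggregate positions, although the evidence is limited and based only on migration.

2. Keep all those parts. Losing its lysines lowers GFP levels while Protein A looks similar, so GFP aggregates might just be too scarce. But the stall trigger and HA number also differ, and the cause is unknown. Putting ZZ in front of your arginine codons is not established to work.

3. Prepare lysine-containing and stop-before-stall controls, and express the set in wild-type and rqc2Δ cells. Add your existing plasmid in ltn1Δ cells as a positive control.

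4. Clear lysates for five minutes at 1,000 g, since 16,000 g pellets aggregates. Boil in SDS and transfer the gel right up to the wells.

5. If the positive control shows no aggregates, fix extraction or transfer. Otherwise, look for a tail smear just above the monomer position and a much slower smear, with no clear monomer band. A sharp full-length fusion band comes from uncleaved mRNA and doesn't count.

If you must keep GFP, combine immunoprecipitation with 75 µM MG132 for two hours in medium containing 0.1% proline and 0.003% SDS. That reveals its aggregates, but they need not reflect uninhibited cells.

For your chapter, start with the complete ZZ construct, and commit once its smear near the wells proves to require RQC2.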